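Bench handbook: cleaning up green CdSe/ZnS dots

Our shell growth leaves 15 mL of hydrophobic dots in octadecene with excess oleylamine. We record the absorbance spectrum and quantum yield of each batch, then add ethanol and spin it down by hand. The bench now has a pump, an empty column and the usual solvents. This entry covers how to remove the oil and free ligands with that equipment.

1. Pack nonporous, octadecyl-silanized glass beads and condition with methanol. Their hydrophobic surface lets oil spread.
2. Load crude together with methanol. The liquids stay separate, so oil coats the beads and holds the dots. Do not load with ethanol, because the flocs it makes do not stick unaided.
3. Confirm under ultraviolet light that the beads glow, since evidence covers only one formulation.
4. Wash with about 2 VE of methanol to extract impurities. VE is the volume eluting 99.5% of a dye pulse.
5. Only now apply about 0.5 VE of ethanol. It extracts more strongly but can release dots.
6. Elute with hexane, which redisperses them.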